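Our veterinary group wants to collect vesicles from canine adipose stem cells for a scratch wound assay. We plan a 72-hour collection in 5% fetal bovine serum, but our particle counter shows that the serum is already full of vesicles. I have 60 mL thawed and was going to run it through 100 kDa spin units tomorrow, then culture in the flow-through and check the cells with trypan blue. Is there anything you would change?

Use polyethylene glycol (PEG) instead. Your flow-through would lack most serum protein and about half of some growth factor activity, which can slow division even at 10% serum without affecting trypan blue readings. Mix your 60 mL with 15 mL of sterile 50% w/v PEG 6000, leave it overnight at 4°C, and centrifuge for 30 minutes at 1,500 × g. Use the sterile-filtered supernatant at 5%. The evidence is narrow and may not extend to dogs, so compare 72-hour cell counts against 4% untreated serum, its undiluted equivalent. Give your scratch assay PEG-only and cell-free medium controls.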